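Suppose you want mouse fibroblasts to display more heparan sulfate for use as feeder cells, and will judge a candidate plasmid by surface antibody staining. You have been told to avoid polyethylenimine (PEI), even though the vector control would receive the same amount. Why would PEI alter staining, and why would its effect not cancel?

PEI lowers this staining in cultured human cells. Being positively charged, it binds heparan sulfate and probably triggers its internalization, though masking is also possible.

Call normal staining N and the loss L. Vector cells read N − L. A protein preventing a fraction f of the loss reads N − L + fL, beating vector by fL without exceeding N. Removing PEI removes that term under either mechanism.

Mouse cells are unsettled, so include untreated fibroblasts. Use Lipofectamine, expect vector to match untreated, and advance the candidate only if it exceeds both.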